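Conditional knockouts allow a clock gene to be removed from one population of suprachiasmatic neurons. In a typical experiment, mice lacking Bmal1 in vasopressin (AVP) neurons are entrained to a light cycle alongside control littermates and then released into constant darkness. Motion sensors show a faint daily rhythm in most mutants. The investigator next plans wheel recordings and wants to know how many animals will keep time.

Expect most of these mutants to lose their running rhythm after roughly 10–20 days in darkness. Wheels give crisp records in normal mice, but they cannot be assumed to sharpen a weakened clock. Running is typically split and long in period at first, and then disintegrates.

The recording schedule therefore matters most. Continue for about four weeks, and run chi-square periodograms for each animal on equal early and late windows, such as days 1–10 and 19–28. A two-week experiment can miss the loss, while a whole-record periodogram can pass an animal on its early cycles alone. Locate the breakdown on actograms and report the fraction rhythmic per window. Confirm that controls pass in equally short windows and that mutants still run enough to score.

Compare genotypes only within the same assay and time in darkness. Arrhythmic running does not prove that the central clock has stopped.

Findings vary among laboratories, and wheels have not been shown to cause the loss. Check your own colony by recording motion alongside running, ideally with a parallel group housed without wheels.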